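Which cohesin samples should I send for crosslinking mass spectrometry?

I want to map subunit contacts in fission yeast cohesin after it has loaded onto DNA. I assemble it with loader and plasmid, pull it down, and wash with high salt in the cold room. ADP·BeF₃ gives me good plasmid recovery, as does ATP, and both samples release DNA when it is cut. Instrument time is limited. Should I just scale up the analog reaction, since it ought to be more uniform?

Plasmid recovered after cold salt washes can belong to two different structures. One is loaded cohesin. The other is a gripping intermediate, with DNA enclosed between the loader and Smc3, which accumulates when hydrolysis is blocked. Cutting frees DNA from either. Your analog sample could therefore give you an excellent contact map of the wrong state.

Settle this before scaling up. Divide the washed beads from ATP, analog and no-nucleotide reactions into equal portions in 500–750 mM NaCl, with no nucleotide or analog added. Put one portion at 32°C for 60 minutes and the other on ice. Keep the supernatants, wash once in cold high salt, rinse in about 100 mM NaCl, and elute. Choose your condition by twice the warmed portion's DNA divided by input, relative to background.

Expect the analog signal to fall toward background and most of the ATP signal to remain. Check that cohesin stayed on the beads and that the released plasmid is intact. If so, scale up the ATP reaction and include the warm treatment before crosslinking.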